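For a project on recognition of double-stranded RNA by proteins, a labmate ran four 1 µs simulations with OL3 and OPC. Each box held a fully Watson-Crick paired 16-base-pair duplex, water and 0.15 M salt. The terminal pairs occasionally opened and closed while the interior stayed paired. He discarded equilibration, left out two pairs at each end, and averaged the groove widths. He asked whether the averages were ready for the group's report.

Most people would trim the ends, average over the interior and compare replicas, and that is the right approach here.

Long OPC runs deserve more suspicion when they contain a protein-RNA interface or an intricate RNA fold, because those contacts can come apart after 500 ns. Such systems call for contact monitoring throughout and a matched SPC/E comparison, using ff14SB for any protein. Polarizable O3P raises a separate concern, since it can disorganize the protein in ff19SB/OL3 complexes.

His boxes, however, contain only a plain duplex. There is no protein to unravel, no interface to lose and no tertiary packing to disrupt. Simple RNAs are little affected by this OPC problem, and brief opening of terminal pairs is ordinary fraying. A second set of simulations in another water is unnecessary for this report.

He should calculate the mean width at each interior position in each replica, then report the overall mean with the standard deviation across the four replicas. With the groove definition, force field and water stated, the averages can go in.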